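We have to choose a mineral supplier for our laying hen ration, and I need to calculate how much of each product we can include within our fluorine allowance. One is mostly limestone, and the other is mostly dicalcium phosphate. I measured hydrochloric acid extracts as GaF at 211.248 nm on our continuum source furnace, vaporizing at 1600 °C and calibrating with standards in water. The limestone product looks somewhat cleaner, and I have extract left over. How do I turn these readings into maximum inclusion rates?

GaF forms efficiently by 1200–1300 °C, and heating further strengthens interference from calcium and phosphate. At 1600 °C, calcium can cost about a fifth of the signal, probably through CaF formation, while phosphate adds overlapping absorption. Standards in water correct neither, so your ranking could be wrong. Remeasure before formulating.

1. On a zirconium-coated platform, pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. Cool, then inject 6 µL extract, another 30 µg gallium and 20 µg sodium acetate. Pyrolyze near 500 °C, since fluorine escapes above 700 °C.

2. Reset the vaporization temperature, which matters most. Scan 1000–1600 °C with a standard and both extracts, and settle just above the maximum, usually at 1300 °C. Evidence for the size of the biases is thin, so check recovery with and without your own calcium and phosphate loads.

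3. Look for the gallium line near 211.20 nm, which confirms excess reagent. Dense background structure suggests phosphate. Any phosphate reference used for least-squares correction must be free of fluorine.

4. Dilute toward 0.1 mg/L fluoride, which also eases acid suppression. Repeat blanks to detect carryover. Gallium alone may contribute around 0.03 mg/L, limiting dilution.

5. Spike with 0.1 mg/L at equal dilution, staying below about 0.4 mg/L. From integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Spiking cannot remove overlap, which can persist at 1300 °C, so dilute further if phosphate structure remains.

6. Cross-check identical extracts with a fluoride electrode, expecting agreement only if the fluorine is fluoride.

7. Calculate the content in mg/kg as c × dilution factor × extract volume in liters/sample mass in kilograms. The maximum inclusion fraction is (allowance − basal feed content)/(product content − basal feed content). Leave a margin for uncertainty, then compare suppliers.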